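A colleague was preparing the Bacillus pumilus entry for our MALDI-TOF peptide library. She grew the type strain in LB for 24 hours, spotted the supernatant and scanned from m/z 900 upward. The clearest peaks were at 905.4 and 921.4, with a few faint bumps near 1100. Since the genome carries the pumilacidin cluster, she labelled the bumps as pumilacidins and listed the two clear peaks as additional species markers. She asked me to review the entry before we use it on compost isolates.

The pumilacidin labels should come off. This type strain can lack detectable pumilacidin despite carrying the cluster, so a label needs chemical evidence from the strain itself. Supernatant also cannot settle the question, because pumilacidins stay mainly on cells. Her clear peaks fit sodium and potassium adducts of bacillibactin, which is too widespread to mark a species.

She should repeat the work beside a confirmed producer and further isolates, sampling LB, tryptic soy and glucose–glutamate cultures over about 8–72 hours. Cell surfaces should be extracted with 50% acetonitrile containing 0.1% trifluoroacetic acid, and supernatants measured separately, using cyano-hydroxycinnamic acid in positive reflector mode over m/z 800–3500. Pumilacidins would form a 14 Da ladder around 1050–1150, to be checked against medium blanks, adducts at +22 and +38 Da, and fragmentation.

If the producer shows the ladder, protein fingerprinting confirms her strain, and all its samples stay negative, the entry should read "not detected under these conditions." That leaves trace production open, and the compost isolates may well be producers.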